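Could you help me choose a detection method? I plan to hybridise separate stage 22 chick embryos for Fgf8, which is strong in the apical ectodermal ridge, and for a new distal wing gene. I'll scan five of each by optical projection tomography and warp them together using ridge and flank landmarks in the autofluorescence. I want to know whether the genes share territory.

You would be inferring shared territory from overlap where two tissues touch. Whenever a readout confuses "against" with "inside", it exaggerates how much is inside. Immunologists meet this when a peptide meant to report delivery into cells loads their surface display molecules from outside.

Here the ridge lies against the mesenchyme and also guides your warp. Dark NBT/BCIP would hide its autofluorescence. You might expect landmarks placed beneath it to push Fgf8 outward and leave a gap, but the signal actually maps inward, probably through both poor landmarks and limited resolution. A purely mesenchymal gene could then seem coexpressed with Fgf8.

Detect Fgf8 with a peroxidase-linked antibody and fluorescent tyramide, omitting glutaraldehyde from those embryos. Fix the unstained reference in 4% paraformaldehyde with 0.2% glutaraldehyde. This can reduce false overlap, but warping still won't reliably separate touching layers, so confirm any shared territory by sections or by double labelling one embryo.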